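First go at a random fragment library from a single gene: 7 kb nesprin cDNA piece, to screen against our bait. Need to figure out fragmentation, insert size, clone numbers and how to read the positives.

I'll sonicate the insert to about 400 to 1,000 bp and aim for 50,000 clones. A spectrin repeat takes roughly 330 bp, so most fragments will span one to three repeats.

1. I'll shear 5 to 10 µg of gel-purified insert, using a short time course to set conditions. DNase I with manganese works without a sonicator, but overdigests easily.
2. After end repair and gel selection, I'll ligate into blunt, dephosphorylated prey vector with downstream stops in all frames, then electroporate. If empty vector dominates, I'll switch to adaptors and gap repair.
3. Only one insert in six will be correctly oriented and in frame, leaving about 8,000 useful clones, which is ample. I'll check 24 by PCR and sequencing, then harvest from plates to limit bias.
4. I'll screen a few hundred thousand yeast transformants at the lowest 3-AT concentration that suppresses bait background, alongside an empty-bait control.
5. I'll sequence both ends of 50 to 100 positives and plot the in-frame fragments along nesprin, counting identical clones once. Their shared overlap is the candidate site, while separate clusters suggest multiple sites. If many positives stop abruptly at an outer limit, the sequence beyond may mask the site, even if it belongs to the same domain. Library bias can look similar, so I'll compare matched preys with and without that stretch.

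Finally, I'll retest that overlap against our bait and an unrelated one, since partial repeats can be sticky. If it fails alone, I'll extend it to whole repeats, keeping an original positive for comparison. If nothing comes up, I'll try 1 to 2 kb fragments.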